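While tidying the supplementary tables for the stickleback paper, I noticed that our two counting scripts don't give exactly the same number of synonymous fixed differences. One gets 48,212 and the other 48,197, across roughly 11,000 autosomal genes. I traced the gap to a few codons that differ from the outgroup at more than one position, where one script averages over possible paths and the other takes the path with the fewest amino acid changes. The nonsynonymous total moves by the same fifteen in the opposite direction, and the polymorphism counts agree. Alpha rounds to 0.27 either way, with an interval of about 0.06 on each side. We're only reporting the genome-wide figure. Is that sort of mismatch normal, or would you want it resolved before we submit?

That sort of mismatch is normal, and I wouldn't hold up the submission for it. Codons that differ at more than one position have no single correct count, because the order of the changes is unknown, and both of your approaches are standard. The path with the fewest amino acid changes should give the higher synonymous count, with the nonsynonymous count lower by the same amount. The equal and opposite shift, together with the matching polymorphism counts, is just what that explanation predicts.

Fifteen out of about 48,200 is 0.03%. Even with the nonsynonymous shift included, the effect on alpha should be around a thousandth or less, against an interval of 0.06 on each side. It could matter for an individual gene with very few substitutions, but you aren't reporting those estimates.

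Keep whichever script produced the numbers already in the manuscript, and use it for the main text, supplementary tables and interval, so that anyone adding up the columns gets your totals. Deposit that version with the paper. Then add a sentence to the methods, such as "For codons differing at more than one position, counts were averaged over possible mutational paths; using the path with the fewest amino acid changes gave the same alpha to two decimal places." Swap the two around if you keep the other script, and you're ready to submit.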